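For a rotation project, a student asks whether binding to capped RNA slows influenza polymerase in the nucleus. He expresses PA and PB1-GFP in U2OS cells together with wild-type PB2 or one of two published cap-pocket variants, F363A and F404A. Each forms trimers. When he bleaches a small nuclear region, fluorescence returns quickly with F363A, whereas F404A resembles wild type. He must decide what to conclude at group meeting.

Question 1: Does the speed of F363A show that caps restrain the polymerase?

Answer: No. Mobility depends largely on slow cellular partners, and F363A loses most of its association with RNA polymerase II (Pol II) despite assembling normally. This confounds its roughly fourfold faster movement, although Pol II loss may not explain the whole increase.

Question 2: How should he detect such a defect in his cells?

Answer: He should affinity-purify each complex through tagged PB1, then blot for the subunits and endogenous serine-5-phosphorylated Pol II. He should compare Pol II per recovered complex across replicates and choose a mutant that matches wild type. F404A is expected to pass, but this needs checking in his cell type.

Question 3: If F404A passes, does its normal mobility settle the matter?

Answer: It does not, because in some labs F404A retains cap-dependent activity. He must measure cap binding directly and test cap-dependent transcription alongside wild type. If both are lost, cap binding probably contributes little to overall mobility, though the averaged recovery could hide a small active fraction.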